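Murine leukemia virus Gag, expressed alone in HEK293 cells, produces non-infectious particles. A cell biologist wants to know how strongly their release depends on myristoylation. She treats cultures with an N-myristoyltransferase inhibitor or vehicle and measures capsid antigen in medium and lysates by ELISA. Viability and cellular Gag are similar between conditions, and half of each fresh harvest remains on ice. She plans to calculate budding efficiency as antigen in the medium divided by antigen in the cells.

A hasty calculation would count every released Gag molecule as budded, and could make a block look like an improvement.

Antigen reaches the medium as particles, P, or as soluble protein, S. The ELISA reports T = P + S. If f is the particle-associated fraction in vehicle medium, then:

T(treated)/T(vehicle) = f × P(treated)/P(vehicle) + (1 − f) × S(treated)/S(vehicle).

Losing myristoylation can drive the first term toward zero. If unassembled Gag still escapes, the second term can grow enough to push the sum above one. Dividing by unchanged cellular Gag corrects nothing. One measurement cannot determine two unknowns, so P needs its own assay.

Clear the medium at 3,000 g for 10 minutes and reserve an aliquot for T. Pellet the remainder through 20% sucrose at roughly 120,000 g for one hour at 4°C, then blot equal pellet proportions. Calculate treated/vehicle for total, pelleted and cellular Gag, and judge particle release from the pellet.

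Evidence for this reversal comes from engineered HIV-1 Gag cells, so murine Gag may behave differently. Assaying above the cushion checks S directly.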